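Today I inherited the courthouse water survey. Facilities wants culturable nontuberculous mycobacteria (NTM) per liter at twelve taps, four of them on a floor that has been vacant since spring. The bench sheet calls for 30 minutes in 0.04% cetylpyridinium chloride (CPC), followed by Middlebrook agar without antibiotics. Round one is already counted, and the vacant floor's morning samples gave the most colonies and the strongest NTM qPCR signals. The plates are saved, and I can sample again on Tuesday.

My first question is what those colonies are. CPC knocks competitors down without eliminating them, and this agar has no antibiotics to restrain the survivors. On the vacant floor, fewer than one colony in ten might be NTM, against three quarters or more at clean taps. That could reverse my ranking. I can't lean on qPCR, because standing water can favor mycobacteria and their competitors alike.

On Tuesday I'll take a first draw and a fully flushed sample at every tap, measuring disinfectant residual and heterotrophic plate counts. Those counts will warn me better than qPCR or vacancy alone. Thousands of CFU/mL would worry me, and under a couple of hundred would be encouraging. These aren't validated limits, so I'll check them against my identifications.

For doubtful taps, I'll plate several volumes, aiming for 1–300 colonies per plate. I'll also run antibiotic-containing selective medium alongside and check its NTM recovery.

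Identification matters most, and I can start with the saved plates. I'll pick at least 10% of each sample's colonies at random. Where NTM are rare I'll pick more, since none among n picks still allows a share near 3/n. For MALDI-TOF I need bead-beating extraction, a mycobacterial library and a known mycobacterium as a positive control. My tally will separate NTM, other organisms, unidentified isolates and failed subcultures. Unknowns get acid-fast staining or sequencing.

Then I'll calculate adjusted CFU/L as presumptive CFU/L × (NTM isolates ÷ isolates analyzed). Every bottle needs its own fraction, even two from the same tap.

Facilities will get both counts, the number analyzed and a fresh ranking. Anything I send earlier must say that high-background counts may be mostly other organisms. Where adjusted counts are low but qPCR is high, I'll give both and call the culture compromised. Competitors hide NTM, CPC kills some, and qPCR includes dead cells.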